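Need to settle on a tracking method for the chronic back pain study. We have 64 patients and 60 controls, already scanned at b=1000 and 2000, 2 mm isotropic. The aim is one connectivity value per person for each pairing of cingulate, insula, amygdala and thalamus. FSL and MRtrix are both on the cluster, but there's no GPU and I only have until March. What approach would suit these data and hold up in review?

I'd use MRtrix, with multi-shell multi-tissue CSD, anatomically constrained probabilistic tracking and SIFT2. It suits your two shells, needs no GPU and is well accepted. Expect several hours to a day per person, so the cohort should finish within a week or two as parallel jobs.

Denoise, remove Gibbs ringing, and run topup, CPU eddy and bias correction. Without reversed phase-encoding images, use a fieldmap or Synb0-DisCo. Estimate responses with dwi2response dhollander, average them across participants, then run dwi2fod msmt_csd and mtnormalise. Assuming you have T1 scans, take your regions from FreeSurfer, register them to diffusion space and build the tissue image with 5ttgen.

Generate 10 million whole-brain streamlines per person using iFOD2 with ACT, backtracking and dynamic seeding, leaving step size and angle at their defaults. Run tcksift2, then tck2connectome with those weights and the full parcellation. Your value for each pair is the summed weight multiplied by that person's SIFT2 coefficient, mu, so save it with -out_mu. Merging the cingulate subdivisions gives six pairs per hemisphere, which you can average across sides if you have no lateral hypothesis.

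Pilot five to ten people first, blind to group, and track them twice. Cingulate to amygdala and cingulate to insula may be sparse, so inspect their routes and increase the streamline count if values are unstable. More streamlines won't stop large front-to-back bundles diverting the anterior cingulate's sideways route to the insula. If that route is scarce, try aligning participants, dividing each direction's FOD amplitude in that deep frontal crossing by its across-participant standard deviation, and retracking. This favors weak but consistent orientations. It's untested with multi-tissue CSD, so check that gains aren't uniform across frontal targets and that recovered streamlines follow the extreme capsule, and report corrected and uncorrected results.

Fix your settings before comparing groups, adjust for age, sex, motion and intracranial volume, and correct for multiple comparisons. Reviewers will particularly ask about motion in patients with pain, and will expect you to describe the values as estimates of connectivity rather than axon counts.

FSL's bedpostx and probtrackx2 are the better choice if you're replicating a study that used them, but are slower on CPUs and give values that depend heavily on distance and region size. If your hypothesis concerns microstructure, or some pairs stay too sparse, use mean FA in established bundles such as the cingulum and anterior thalamic radiation, segmented with TractSeg.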